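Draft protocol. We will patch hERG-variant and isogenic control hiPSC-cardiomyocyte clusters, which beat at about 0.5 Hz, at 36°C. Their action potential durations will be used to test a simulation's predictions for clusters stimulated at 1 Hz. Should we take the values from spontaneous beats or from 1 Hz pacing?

Comments. The stimulus acts on the cells being measured, and such tools can change the behaviour they report, as slow calcium indicators can make mouse dentate neurons more excitable. Pacing can hide a duration difference, probably by firing beats before the lines' diastolic voltages diverge. That misleads anyone inferring spontaneous behaviour. Your predictions, however, concern stimulated clusters, so any masking is part of what the simulation must reproduce. Use pacing.

1. Deliver 3 ms pulses at 1.2–1.3 times threshold.
2. Hold 1 Hz for about a minute, until duration stabilises.
3. Average at least ten consecutive beats, and compare their duration at 90% repolarisation with the prediction.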